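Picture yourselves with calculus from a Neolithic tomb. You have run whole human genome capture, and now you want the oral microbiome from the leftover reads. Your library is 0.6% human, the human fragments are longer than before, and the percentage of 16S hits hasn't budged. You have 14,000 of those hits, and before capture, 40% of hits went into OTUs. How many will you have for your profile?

If you said 5,600, you assumed that hits are just as assignable after capture. Expect nearer 2,800. Multiply the hits by the shotgun rate, and then by one half. Nothing reassuring that I just told you protects against this loss, and nobody yet knows its cause. So budget twice the sequencing. The half is a rough figure from one protocol, so check it by comparing assignment rates in a few of your libraries before and after capture. Happily, what remains should tell much the same story about phyla.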